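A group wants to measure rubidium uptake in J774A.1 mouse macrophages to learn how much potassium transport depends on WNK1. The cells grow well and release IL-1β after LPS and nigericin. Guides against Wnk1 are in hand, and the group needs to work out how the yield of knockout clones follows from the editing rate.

Let e be the fraction of cells with both alleles disrupted, and s their relative survival through cloning. The null frequency is p = es/(es + 1 − e). WNK1 loss promotes NLRP3 activation, which probably drives s toward zero, so better editing barely helps. Raise s by starting from cells lacking NLRP3, ASC or caspase-1, where p is roughly 0.2. Then n clones contain a null with probability 1 − (1 − p)^n, and 30–40 should supply several. Re-estimate p for J774A.1 from your first screen. To retain the inflammasome, use Cre deletion in floxed macrophages without cloning.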